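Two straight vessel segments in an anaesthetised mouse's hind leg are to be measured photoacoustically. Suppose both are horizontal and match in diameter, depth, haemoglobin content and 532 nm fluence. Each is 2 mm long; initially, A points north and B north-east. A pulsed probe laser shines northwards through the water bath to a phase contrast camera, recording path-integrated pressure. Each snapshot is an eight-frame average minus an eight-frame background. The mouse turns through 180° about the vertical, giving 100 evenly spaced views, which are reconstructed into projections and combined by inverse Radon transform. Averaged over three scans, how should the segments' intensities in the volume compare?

Each green pulse creates an initial pressure proportional to the locally absorbed energy. The camera records the resulting wave summed along the probe beam, and propagating that pattern backwards gives a projection of the initial pressure. The inverse Radon transform then recovers local values from the full set of these line integrals.

In the first view, A is seen end-on, so its whole 2 mm adds up into a small bright spot, while B appears as a longer, fainter streak. Could that leave A brighter in the volume? It would need the angular coverage to be incomplete or weighted towards that view. Here the views cover 180° evenly in 1.8° steps, and the 45° between the vessels is exactly 25 steps. B therefore gets its own end-on view and an equivalent set of oblique and side-on ones. Those bright end-on sums are just what the transform needs to recover each vessel's length.

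With diameter, depth, haemoglobin and fluence matched, A and B should have the same intensity in the reconstructed volume, within noise.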